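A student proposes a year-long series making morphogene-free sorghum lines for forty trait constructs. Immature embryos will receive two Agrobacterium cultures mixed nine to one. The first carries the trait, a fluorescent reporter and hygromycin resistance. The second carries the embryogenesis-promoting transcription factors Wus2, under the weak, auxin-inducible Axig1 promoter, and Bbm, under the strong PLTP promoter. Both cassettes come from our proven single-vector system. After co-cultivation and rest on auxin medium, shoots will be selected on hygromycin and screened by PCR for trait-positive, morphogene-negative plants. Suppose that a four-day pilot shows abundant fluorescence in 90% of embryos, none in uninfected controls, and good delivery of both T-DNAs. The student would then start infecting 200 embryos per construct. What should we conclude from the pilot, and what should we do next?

Fluorescence in 90% of embryos, with clean controls, tells me that infection works. Autofluorescence and failed delivery of the second T-DNA are both reasonably excluded. But four days mostly measures transient expression, and what I need is a plant from a cell that integrated the trait without the morphogenes.

Why did these cassettes work in our single-vector system? There, the cell being selected made its own Wus2 and Bbm. A weak Wus2 promoter was sufficient, and helped avoid abnormal development. In the mixture, the desired cell must be stimulated by a neighbour, or get by on a transient dose. I know that WUS proteins can move between cells, whereas I have no comparable reason to expect Bbm to travel. So this design expresses the mobile factor weakly and the probably immobile one strongly. Too little Wus2 may reach the neighbours.

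Would the auxin medium rescue that? It should induce Axig1, but it did so in the original system too, and induction does not make a weak promoter strong. The nine-to-one ratio favours trait-only cells, yet also makes Wus2 sources scarcer. Transient expression in cells receiving both T-DNAs could yield some clean plants, so I don't expect absolute failure. Still, cells that integrate both should have the regeneration advantage, and hygromycin will not remove them. PCR would reveal the problem only after months of culture, leaving few shoots or mostly morphogene-positive ones. Segregating the morphogenes away could salvage some lines, at the cost of another generation and much screening.

I think poor recovery of clean plants is more likely than not, and the pilot cannot speak to it. I will ask the student to hold the forty-construct series and build a helper with Wus2 under the strong PLTP promoter. We will compare it with the present helper using one trait construct, split embryo batches and the same mixing ratio, carrying both through to rooted plants. Independent trait-positive, morphogene-negative plants per hundred embryos will decide which helper we use and whether 200 embryos per construct is enough.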